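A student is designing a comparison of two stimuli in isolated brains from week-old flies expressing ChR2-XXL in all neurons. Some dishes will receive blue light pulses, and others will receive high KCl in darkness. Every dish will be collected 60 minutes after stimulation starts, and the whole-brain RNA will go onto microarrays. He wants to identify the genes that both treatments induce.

**1. Why is the usual choice of one shared harvest time a poor fit?**

Equal times look fair, but these stimuli act on different schedules. Light raises several shared activity genes about as far in 60 minutes as KCl does in 90. At one hour, the potassium list consists mostly of stress genes, with hr38 and sr merely doubled, so he risks missing common responses.

**2. How should he arrange the dishes?**

He should collect the light group at 60 minutes and the KCl group at 90, which nearly triples the number of potassium-induced genes and enlarges the changes. Each condition needs 8–10 brains. Alongside fresh controls, each stimulus needs unstimulated saline controls incubated for the same duration, against which its fold changes are calculated.

**3. Has KCl failed if hr38 falls well short of a hundredfold rise?**

No. That is the rough response to ChR2-XXL in living flies, and KCl gives less even after 90 minutes. He should call induced genes against each group's own controls, then take the overlap.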